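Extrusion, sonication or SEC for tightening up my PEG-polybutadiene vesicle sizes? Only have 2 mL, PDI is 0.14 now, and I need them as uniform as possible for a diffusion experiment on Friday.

I'd extrude, since PEG-polybutadiene membranes are fluid at room temperature and you'll keep most of your sample. Use a mini-extruder with a 100 nm polycarbonate membrane for 21 passes, 1 mL at a time. The odd number leaves debris on the starting side. Pre-wet with matching buffer to limit losses, and start at 200 nm if resistance is high. A PDI of 0.1 or slightly below is realistic.

Try half today and screen by DLS. If it's still broad, or the vesicles are already below 100 nm, use 80 or 50 nm pores. DLS underweights small vesicles, so even a PDI below 0.1 can hide a broad spread. Check by cryo-TEM or SAXS if you can, or report uniformity as unconfirmed.

SEC on Sepharose CL-2B is the fallback for removing micelles or a small-size tail, but dilutes severalfold and resolves large vesicles poorly. Skip sonication, which often broadens the distribution.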